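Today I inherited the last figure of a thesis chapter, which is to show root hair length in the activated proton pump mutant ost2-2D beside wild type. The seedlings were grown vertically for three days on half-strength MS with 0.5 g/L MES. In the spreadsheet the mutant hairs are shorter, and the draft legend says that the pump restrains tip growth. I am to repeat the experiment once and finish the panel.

A straight repeat would carry the same ambiguity. This mutant can acidify such lightly buffered agar enough to cut its own hair growth short, and stronger buffering can reverse the ranking. I need both genotypes on 10 mM MES (1.95 g/L anhydrous) alongside the original recipe, all at pH 5.7 and imaged at the same age. Using seedling means, I will test whether the gap between genotypes changes with buffer. If the mutant catches up or pulls ahead at 10 mM, the legend should point to acidified medium. Both media belong in the panel.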